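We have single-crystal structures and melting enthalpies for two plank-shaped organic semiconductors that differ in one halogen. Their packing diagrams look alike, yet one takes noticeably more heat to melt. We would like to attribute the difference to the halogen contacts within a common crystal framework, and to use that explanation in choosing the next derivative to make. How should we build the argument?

First establish that the framework really is common, by requiring both an XPac 3-D construct containing every molecule and a complete Mercury overlay of 20 to 30 molecules.

This requirement follows from how planks pack. Suppose they form double layers, which then stack. The melting enthalpy reflects contacts both within and between those layers. A molecule's 14 closest neighbours, however, may all lie in its own double layer, so Mercury's default cluster can match despite different stacking. Now suppose only alternate molecules agree. That subset still repeats along three directions, so XPac can report 3-D similarity. In either case, you could credit the halogen contacts with an effect of rearranged packing.

Therefore, run XPac on the shared core at default tolerances and look for omitted molecules. Then overlay 30 molecules if you can, allowing molecular differences, with tolerances of 20% and 20°. Check by eye that the cluster crosses into another double layer, and extend it if needed.

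If both comparisons pass, examine the halogen contacts as a candidate explanation. If either fails, include the packing change in your reasoning before choosing a derivative.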